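**Borrowed calibrations**

A molecular modeller would expect an adjustment that suits the hydroxyls of small alcohols to suit those of glucose. In fact, scaling down the same electrostatic terms weakens every hydroxyl's hydrogen bonding, and hydration comes out less favourable than the customary, though uncertain, experimental value.

Likewise, a palaeontologist trained on lobsters reads a well-layered fossil shell as a corpse. Prawns, perhaps because they withdraw less material before moulting, can shed shells with the layers intact. In each case, a standard from one class distorts the interpretation of another.

**Worked case**

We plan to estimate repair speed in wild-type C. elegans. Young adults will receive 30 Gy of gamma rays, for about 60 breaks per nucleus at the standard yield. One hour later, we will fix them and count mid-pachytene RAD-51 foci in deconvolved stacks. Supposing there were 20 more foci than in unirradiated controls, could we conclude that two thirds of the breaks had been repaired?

The starting value is supplied by an outside rule. Whenever an observation is subtracted from such a value, any misfit in the rule looks like a finding. Here, yields from mammalian cells and crossover markers take the place of the alcohols and lobsters, and their excess over the count would be reported as repair.

That conclusion does not follow. A gain of about 0.7 foci per Gy, one third of the predicted yield, can be ordinary at this stage and time. Fewer breaks may form, or some may be repaired quickly or without RAD-51; the cause is unsettled. Report foci as foci, and set doses from counts, provisionally 12 at 10 Gy and 25 at 30 Gy. Because findings differ among laboratories, verify these at 0, 10, 20, 30 and 45 Gy. Avoid chasing the predicted count with 60 Gy or more, which also alters focus positions along chromosomes.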